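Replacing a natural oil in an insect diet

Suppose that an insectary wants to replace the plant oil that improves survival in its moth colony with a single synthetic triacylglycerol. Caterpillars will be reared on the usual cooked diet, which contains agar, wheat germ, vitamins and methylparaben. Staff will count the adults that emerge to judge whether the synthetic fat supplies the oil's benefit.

The customary test rejects the synthetic fat if it fails while the oil succeeds. Its weakness is the assumption that the base diet treats both alike. In Drosophila Pex19 null mutants on apple juice agar, methylparaben (nipagin) hides rescue by synthetic C12:0 and C14:0 triacylglycerols, although coconut oil remains effective. That finding does not establish masking in moths or cooked diets, but it justifies checking a negative result.

From one batch of caterpillars, rear groups on unsupplemented, synthetic fat and natural oil diets, each prepared with and without the preservative. Use fresh food and replicate containers, and record microbial growth. Where the colony is a weakened strain, give healthy animals the same diets to detect harm.

Compare each supplemented group with the unsupplemented group on its own medium. A benefit confined to preservative-free food indicates masking. Failure on both media, or equal improvement across groups, directs attention to purity, dose and uptake. The insectary should complete this comparison before abandoning the synthetic fat.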